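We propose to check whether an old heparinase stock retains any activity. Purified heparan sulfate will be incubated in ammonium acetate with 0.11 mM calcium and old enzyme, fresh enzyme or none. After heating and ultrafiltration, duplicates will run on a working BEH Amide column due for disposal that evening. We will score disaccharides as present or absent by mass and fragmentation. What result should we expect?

Free disaccharides in the substrate might seem a risk, but the enzyme-free tube will reveal them. More interesting is that a reaction additive passes through cleanup and onto the column, where it could affect later injections. Calcium-containing digests reportedly degrade BEH Amide separation quickly, probably through the calcium itself. That is why quantitative series get 2.5 mM EDTA after digestion: without it, isomers may merge and read high.

Some deterioration could happen here too. To mislead you, however, it would need a question that depends on telling isomers apart, and any disaccharide formed above the blank demonstrates activity. Merged peaks still have the same masses, and no later work depends on this column.

Expect clear products with fresh enzyme, little or none without enzyme, and products with the old stock if it still works. Proceed with heating and filtration as written.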